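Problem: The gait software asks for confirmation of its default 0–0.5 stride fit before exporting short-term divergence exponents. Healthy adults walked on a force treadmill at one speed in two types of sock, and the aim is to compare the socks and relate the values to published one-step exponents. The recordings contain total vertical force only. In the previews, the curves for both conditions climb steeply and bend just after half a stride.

Possible cause for concern: A preset interval causes trouble when it lands on different phases of the curves being compared. This happens when vertical force, which rises for roughly 0.5–0.75 stride, shares a window with centre of pressure. The mediolateral coordinate keeps rising for about 1.5–2 strides and the anteroposterior one for longer, which their periods would not suggest. Fitting from 10% to 90% of each curve's rise is then a practical option.

Assessment: Here there is only vertical force, and its bend falls just beyond the end of the default window in both conditions. The window covers the same rapid rise throughout and excludes the plateau.

Action: Accept the default. Use equal stride counts and the same preprocessing for all trials, regress mean log separation on time from 0 to 0.5 stride, and export the slope in units per stride. Compare the socks within participants. State the window and embedding settings, and check that the published values use matching processing and time units. Nothing in these data calls for a different fitting rule.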